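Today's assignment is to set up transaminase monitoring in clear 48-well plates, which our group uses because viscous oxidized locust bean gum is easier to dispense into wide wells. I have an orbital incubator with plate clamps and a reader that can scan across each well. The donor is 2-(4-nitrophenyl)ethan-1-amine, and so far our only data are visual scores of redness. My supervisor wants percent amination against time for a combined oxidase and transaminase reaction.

Wider wells won't change the chemistry. The red product will precipitate, and scanning an opaque suspension still gives only a rough answer. I need to clamp the plate upside down so the solid forms a transparent deposit on an adhesive seal. That deposit is my running total, so swapping seals would make every later point low.

First I will check optically clear PCR film on these plates for leaks and linear response. The procedure is established only for 96 wells and one film, so I cannot borrow a calibration.

My starting mixture, besides gum and oxidase, is 50 mM HEPES at pH 7.5, 20 µM pyridoxal phosphate, 10 mM donor and 0.15 mg/mL transaminase, in quadruplicate. I will scale the usual 200 µL by well area. After sealing tightly and reading a baseline, I will invert, confirm that liquid lies on the adhesive, and shake at 37 °C, starting at 600 rpm. At each time point I will turn the plate upright, average nine spots per well at 440 nm through the untouched film, and clamp it face down again.

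Blanks and 0.1–1.0 mM pyruvate standards get identical handling. Once the standards are spent, at around 24 hours and ideally verified by HPLC, I will fit their line. Product is (blank-corrected absorbance − intercept) / slope, and percent conversion is 100 × product / starting acceptor. I will count only oxidized residues and say so, because counting all oxidizable ones can shift the answer about twofold. Going above range means a shallower fill and fresh calibration. Going past 36 hours means checking standard stability.

The gum may gel and retain precipitate. Only when finished will I lift the film, rinse it with water, and read it on a clean plate, reading the liquid separately. If much color remains behind, I will lower the oxidase until yield begins to drop.

I will compare complete curves and have key samples analyzed directly, since evidence that donor consumption matches polymer amination is thin.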